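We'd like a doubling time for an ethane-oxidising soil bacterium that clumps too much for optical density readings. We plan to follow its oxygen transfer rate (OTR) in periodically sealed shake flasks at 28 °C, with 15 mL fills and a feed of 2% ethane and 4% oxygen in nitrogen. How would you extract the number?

Notice that your cells will live off a slim buffer of gas, whose concentration also propels it into the liquid. Any buffer of that kind delivers less readily as demand eats into it.

With methanotrophs on similar feeds, headspace oxygen falls during closures and as respiration rises, which probably helps to slow the curve early. Should your isolate do the same, fitting the entire climb would make its doubling time too long.

Plan for an OTR that rounds off over hours, without the distinct corner typical of air, although this needs checking in your organism. Graph ln(OTR) against time, exclude everything from the first sustained bend onward, and divide ln 2 by the slope of the straight portion. Repeat with a 5 mL fill. If gas transfer causes the bend, it should come later there, while the early slope should stay the same.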